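An exercise physiologist would naturally assume that an optical muscle-oxygen reading is sound if shallower and deeper light paths agree. Both paths, though, include fat, whose oxygenation changes less, and both probably shrink the apparent response to exercise. Repeating a measurement cannot expose an influence that every repeat contains.

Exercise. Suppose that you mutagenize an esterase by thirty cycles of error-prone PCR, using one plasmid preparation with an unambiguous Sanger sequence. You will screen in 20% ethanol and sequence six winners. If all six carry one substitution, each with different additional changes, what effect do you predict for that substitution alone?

Solution. The six observations share their starting material, so they also share its peculiarities. The winners correspond to the light paths, and the library's existing mutations to the fat. Here the error exaggerates benefit. A neutral change at starting frequency f reaches all six with probability f^6, about 53% when f is 0.9.

The effect is therefore unknown, and may be nil. Sanger sequencing can overlook template variants below about 15–20%, and these can dominate before selection, possibly through bottlenecks. Estimate f from the library itself by sequencing about four random clones grown with plasmid selection only. If the substitution appears there too, label it probable background. Finally, test it and the other candidates individually in a clonally purified, verified parent.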